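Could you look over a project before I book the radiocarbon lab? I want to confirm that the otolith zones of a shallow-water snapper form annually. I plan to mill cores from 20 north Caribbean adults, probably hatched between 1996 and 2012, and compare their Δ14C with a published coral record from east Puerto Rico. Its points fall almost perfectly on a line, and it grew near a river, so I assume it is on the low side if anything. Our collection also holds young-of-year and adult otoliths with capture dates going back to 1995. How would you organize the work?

Start by finding out whether your fish record the same Δ14C as that coral. A neat line only shows that the coral agrees with itself. Freshwater can lower Δ14C, yet north Caribbean red hind mostly read below this very record. One suspicion is that it comes down to sampling a single colony in selected years, though the water there could really be richer in radiocarbon. When a declining reference sits high, cores match it too late and the fish seem too young.

Here is what I'd do.

1. Pick 8 to 10 known-age samples covering 1996 to 2012, mixing young-of-year otoliths with adult edges. You can take edges by milling about 0.2 mm deep along the ridges beside the sulcus. Date each sample to the middle of its formation period.

2. Subtract the coral's value at that date from each measurement. Divide the mean residual and its confidence limits by the absolute slope of the coral line. That approximates estimated age minus true age, so a negative answer means underageing. Plot the residuals against date too. This step matters most.

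3. If the offset exceeds about a year or drifts, my first try would be a local series. Add more known-age samples, regress Δ14C on formation date and calculate 95% prediction intervals.

4. Confirm that the juveniles live in the water your reference represents, since estuarine, deep or upwelling-fed nurseries can differ.

5. Date each core as capture year − zone count + spawning time as a fraction of the year + half the years the core spans.

6. Sum the squared residuals from your chosen reference, then repeat with ages shifted one, two and three years each way. A minimum at zero supports annual zones, although with a near tie I wouldn't bet against a one-year bias.

Send the known-age samples first, and keep the coral only if its offset is within about a year and shows no trend.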